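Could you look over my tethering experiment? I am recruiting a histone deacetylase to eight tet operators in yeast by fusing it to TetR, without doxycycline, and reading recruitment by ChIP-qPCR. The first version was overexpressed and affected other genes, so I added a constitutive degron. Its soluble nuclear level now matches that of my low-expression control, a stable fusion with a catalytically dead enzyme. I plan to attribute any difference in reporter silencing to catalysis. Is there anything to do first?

The detail that stands out is that only your active fusion carries a degron. TetR binds tightly, and degrading a bound molecule vacates its operator just as dissociation does. The apparent Kd rises by the factor 1 + kdeg/koff, where kdeg and koff are the degradation and dissociation rate constants. Your matched soluble levels could therefore hide very different occupancies, and poor recruitment could look like an ineffective enzyme.

1. Remove the degron and express both fusions from the same weak promoter. This is the most important change.
2. Prepare a range of expression levels, measuring soluble nuclear protein and operator ChIP enrichment for each fusion separately. Use the same epitope and include an untagged control.
3. Choose the lowest expression at which enrichment is near its plateau, and recheck the other genes.
4. Compare silencing at similar enrichment.

The penalty can be around tenfold or more for LacI, but that may not transfer to TetR, and it shrinks at saturation. To learn yours, compare degron and stable active fusions by ChIP at matched soluble levels.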